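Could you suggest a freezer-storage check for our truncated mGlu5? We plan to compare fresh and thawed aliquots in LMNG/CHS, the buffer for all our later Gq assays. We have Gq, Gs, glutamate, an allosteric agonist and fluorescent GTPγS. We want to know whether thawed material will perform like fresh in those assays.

You are measuring a protein away from its natural support, which can conceal abilities. A shortened enzyme, for instance, can be inactive unless made alongside its partner, probably because it otherwise clumps. Likewise, mGlu5 in your detergent can lose Gs activation when both ligands are present, although it retains it in lipid.

That may well happen in your tubes, but it misleads only if you infer which partners the ligands select. You are asking whether freezing changes Gq activation in the very buffer you'll use.

Stay in that buffer. Combine 20 nM receptor with 100 nM each of Gq and fluorescent GTPγS for ten minutes at 15 °C, with and without both ligands. Confirm that signal scales with receptor amount, then accept thawed material if its baseline-subtracted response matches fresh within your usual tolerance.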